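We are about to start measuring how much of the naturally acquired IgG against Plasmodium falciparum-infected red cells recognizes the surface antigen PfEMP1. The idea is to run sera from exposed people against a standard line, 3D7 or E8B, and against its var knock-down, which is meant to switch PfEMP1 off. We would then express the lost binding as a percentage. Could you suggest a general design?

Such percentages come from removing an antigen and seeing how much antibody still binds, so they reflect how it was removed. In 3D7 and E8B, with Kenyan and Papua New Guinean sera, knocking down var leaves approximately twofold more binding than deleting the PfEMP1 trafficking protein SBP1. The best guess is that some PfEMP1 persists on the knock-down. Your design would yield only the smaller estimate.

Add a matched SBP1 knockout. In 3D7, you can substitute intact knock-down cells exposed to 10 µg/mL TPCK-treated trypsin for 15 minutes at 37 °C, followed by inhibitor and washing. This approximates the knockout with Kenyan adult sera. Treat the parent too, to confirm that its binding falls.

Begin with a few reactive sera from your own population, at 1:10, on matched pigmented trophozoites. Subtract uninfected-cell fluorescence and then each preparation's malaria-naive mean. With P as untreated parent, K as untreated knock-down and T as the added baseline, compute (P − K)/P and (P − T)/P. Whenever they differ, report the pair.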